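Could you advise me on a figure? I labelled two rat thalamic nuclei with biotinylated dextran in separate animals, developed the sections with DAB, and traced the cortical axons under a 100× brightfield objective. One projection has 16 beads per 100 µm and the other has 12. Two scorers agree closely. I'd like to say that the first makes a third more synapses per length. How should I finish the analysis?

Both scorers see only shape, so both can count non-synaptic beads and overlook synapses between beads. Unequal errors could reverse your ranking.

1. Examine traced axons from each projection by electron microscopy, including their shafts.
2. Determine p, the share of beads bearing synapses, and s, the share of presynaptic sites your scoring caught.
3. Multiply each density by its own p / s, carrying both uncertainties.

Published fractions conflict, possibly through pathway or method, so check yours. Failing that, plot bead densities with sensitivity ranges, varying both assumed fractions separately for each projection.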